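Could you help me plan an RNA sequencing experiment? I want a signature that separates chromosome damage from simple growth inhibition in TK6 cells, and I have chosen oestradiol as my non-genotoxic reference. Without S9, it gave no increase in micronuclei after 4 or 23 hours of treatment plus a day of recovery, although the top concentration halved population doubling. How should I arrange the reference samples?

Check that label before sequencing, or you may train your signature on a genotoxic reference. Oestradiol can need two days of contact to produce micronuclei, and neither toxicity nor recovery makes up for a shorter treatment. Repeat your schedules alongside a 48-hour exposure, using closely spaced concentrations up to about 75 µM and time-matched controls. Wash, add 4.5 µg/mL cytochalasin B, and harvest 23 hours later. Evidence for this timing is limited, so let your own comparison decide. Keep oestradiol as the reference only if every schedule is valid and negative.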